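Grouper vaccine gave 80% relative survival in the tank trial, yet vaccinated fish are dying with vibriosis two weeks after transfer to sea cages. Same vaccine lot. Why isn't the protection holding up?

My best bet is that the cage fish are meeting a Vibrio that the vaccine doesn't cover. Tank trials usually use the vaccine strain, whereas grouper at sea meet V. harveyi, V. alginolyticus and others, and protection can be poor even between serotypes. The fix would be a multivalent or autogenous vaccine containing the farm isolate.

Close behind, given the timing, is transfer stress with skin damage. Netting, transport and warmer water weaken defences, while skin flukes, leeches or Cryptocaryon open a route that an injection challenge never tests. That calls for parasite control, knotless nets, lower densities and transfers in cooler conditions. Also check the vaccination records, because fish moved within about three weeks may not have been fully immune, and those vaccinated months earlier, especially by immersion, may need a booster.

To separate these, sample about ten moribund fish across cages before any antibiotics go in. Examine skin and gill wet mounts on site, and culture kidney and spleen on TSA with 2% salt and on TCBS. Have the isolates compared with the vaccine strain by serotyping and housekeeping gene sequencing, since 16S separates these species poorly. Send brain and spleen for nodavirus and iridovirus PCR too, as vibriosis is often secondary.

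One dominant strain unlike the vaccine's points to mismatch. Mixed vibrios in damaged fish suggest handling or parasites, while the vaccine strain itself suggests weak or overwhelmed immunity. If it remains unclear, challenge vaccinated and unvaccinated tank fish with both strains, so freeze the isolates in glycerol now.

Meanwhile, remove dead fish daily, check dawn oxygen and have your vet choose treatment from sensitivity results while the fish are still feeding. Next time, boost three to four weeks before transfer and include a tagged unvaccinated group. Without one, you can't tell a failed vaccine from one that is preventing much heavier losses.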